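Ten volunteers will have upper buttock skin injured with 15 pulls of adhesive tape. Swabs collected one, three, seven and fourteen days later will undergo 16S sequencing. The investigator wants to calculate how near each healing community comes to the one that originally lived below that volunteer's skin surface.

Most people would use the fresh wound as the reference. However, with skin DNA S and contaminant DNA C, the genuine share of reads is roughly S/(S + C). By about 15 strips, S is undetectable and contaminants can dominate. At about 10, S still supports sequencing.

Therefore, sample baselines at 0, 5 and 10 strips on separate patches of one buttock. On the other, create one 15-strip wound per visit, because swabbing may also reduce S. Laboratories disagree on these findings, so check your depths by qPCR against blanks.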